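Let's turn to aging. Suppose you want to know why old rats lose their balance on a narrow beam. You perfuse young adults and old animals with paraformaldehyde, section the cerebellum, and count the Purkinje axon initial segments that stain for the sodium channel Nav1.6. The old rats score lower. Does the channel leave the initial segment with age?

Most of you would add ankyrin-G and count more segments. But ankyrin-G fills the granule layer with distracting profiles, and extra counting cannot reveal channel your stain misses. Poor detection can affect groups unequally, creating a difference that vanishes with glyoxal fixation and a better antibody. So restain that way before saying even "less channel." Find each segment inside its Kv1.2-positive pinceau, check that old animals retain these structures, and score the percentage containing Nav1.6. The evidence is limited and comes from mice, so first confirm that virtually all your young rats' segments light up.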